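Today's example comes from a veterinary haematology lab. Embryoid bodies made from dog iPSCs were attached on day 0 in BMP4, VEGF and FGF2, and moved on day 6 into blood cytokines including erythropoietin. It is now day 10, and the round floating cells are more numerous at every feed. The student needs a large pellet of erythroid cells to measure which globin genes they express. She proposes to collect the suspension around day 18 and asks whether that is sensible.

Before we answer, recall when waiting for a crowded well gets you into trouble. It happens when you want CD34+CD45+ progenitors. In this kind of dog culture, they appear around days 6 to 7, just as the cytokines go in, and they can be gone by day 9. The floating cells keep multiplying regardless, so the well looks better while your target disappears. For those progenitors, you would harvest around day 7 and check the neighbouring days.

Now, what does our student need? She needs erythroid cells, and those are exactly what accumulates. By about day 18, they make up the great majority of the round cells. Losing the double-positive stage costs her nothing, and an early harvest would only give her less material.

So she should go ahead. She keeps feeding, returns the floating cells at each medium change, and collects them around day 18. She checks viability and erythroid morphology on a small sample, then extracts RNA. Her assay should cover embryonic and fetal-type globins, because these cultures appear to make mainly primitive blood.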